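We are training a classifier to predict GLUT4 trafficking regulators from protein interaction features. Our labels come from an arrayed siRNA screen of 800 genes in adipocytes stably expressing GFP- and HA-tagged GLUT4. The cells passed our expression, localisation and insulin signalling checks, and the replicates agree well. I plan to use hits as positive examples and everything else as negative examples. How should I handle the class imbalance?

Check the negative labels first, because a healthy-looking GLUT4 reporter can reproducibly miss real regulators, and your classifier would learn those misses. Have about ten known regulators depleted in both reporter and parental adipocytes. Calculate knockdown/non-targeting ratios for tagged and native surface GLUT4 respectively, and for transferrin receptor in each line. Regress reporter-line ratios on parental ratios. You want slopes near one and scatter within replicate noise. If only GLUT4 comes out flat, treat non-hits as unlabelled and obtain negatives by retesting in parental cells. Reweighting classes won't correct wrong labels.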